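Dear student,

A kidney toxicologist would naturally trust an injury marker that rises with the positive control. Yet in tubule chips, some compounds kill cells without raising the marker KIM-1, which must be both made and shed. Possibly they hinder shedding. A readout with requirements of its own can pass the control and fail the sample. Now consider your project.

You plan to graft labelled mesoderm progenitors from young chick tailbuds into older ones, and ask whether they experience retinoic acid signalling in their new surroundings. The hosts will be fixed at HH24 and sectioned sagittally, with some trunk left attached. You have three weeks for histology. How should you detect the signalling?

Any target gene you choose puts a further step between the event and your seeing it, and where that step fails you will record nothing. The customary choice, RARβ, would be your KIM-1, and the stained trunk your reassuring control. The mechanisms differ, but RARβ is known to stay weak in the late tailbud despite signalling, so you might wrongly decide that the grafts escape it.

The toxicologist can count dead cells directly, whereas you need another target. Use Crabp2, which reports activity here, possibly because it has DR1/DR2 response elements in place of DR5. Make it prove itself in tailbud tissue. Give HH19-22 explants 24 hours in vehicle or 5 µM RAR and RXR antagonists, develop them together, and look for reduced staining. Then include antagonist-treated grafts, whose staining should also fade if it reflects signalling.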